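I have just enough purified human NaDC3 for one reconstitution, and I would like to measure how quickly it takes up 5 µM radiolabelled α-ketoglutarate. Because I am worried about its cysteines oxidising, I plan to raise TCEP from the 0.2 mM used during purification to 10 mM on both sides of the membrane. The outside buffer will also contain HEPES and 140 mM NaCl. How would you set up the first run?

Stay at 0.2 mM, because the increase could leave you with counts indistinguishable from blanks. Your substrate binds through two carboxylates, and TCEP has three. Its extra bulk is no guarantee of exclusion, so assume that millimolar amounts inhibit until you have shown otherwise. This warning comes from one bacterial relative, so test NaDC3 itself. Compare initial rates with 0, 0.2, 0.5 and 5 mM external TCEP at equal pH, sodium and potassium, subtracting protein-free controls. If you want more reductant, include 5 mM β-mercaptoethanol in that comparison and adopt it if uptake holds.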